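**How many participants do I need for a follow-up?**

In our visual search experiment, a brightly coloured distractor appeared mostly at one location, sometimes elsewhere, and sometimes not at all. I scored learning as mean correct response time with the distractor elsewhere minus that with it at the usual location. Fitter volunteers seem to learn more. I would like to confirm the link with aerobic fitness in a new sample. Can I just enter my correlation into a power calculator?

First adjust that correlation for attentional capture, using your no-distractor trials. Easily distracted people have more to suppress, so you could be planning to replicate a link with distractibility.

Call your score S and fitness Y. Capture, C, is rare-location minus no-distractor response time. Give S and C different rare-location trials to avoid shared noise, then calculate:

(rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)].

Put intervals on both the raw and adjusted values. A hierarchical model of the three conditions plus fitness is better still, because noise in C leaves some confounding.

Then check whether a handful of volunteers make S look dependable. Plot odd against even scores and flag squared minimum covariance determinant distances above a preset 13.8. With and without those volunteers, recompute both correlations and estimate reliability from thousands of within-condition splits, corrected by 2r/(1+r).

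If the link survives, plan around a cautious adjusted estimate, remembering that expected observed correlations cannot exceed √(reliability of S × reliability of Y). If reliability collapses, pilot a better measurement first. Extra sessions might help, but that is unproven.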